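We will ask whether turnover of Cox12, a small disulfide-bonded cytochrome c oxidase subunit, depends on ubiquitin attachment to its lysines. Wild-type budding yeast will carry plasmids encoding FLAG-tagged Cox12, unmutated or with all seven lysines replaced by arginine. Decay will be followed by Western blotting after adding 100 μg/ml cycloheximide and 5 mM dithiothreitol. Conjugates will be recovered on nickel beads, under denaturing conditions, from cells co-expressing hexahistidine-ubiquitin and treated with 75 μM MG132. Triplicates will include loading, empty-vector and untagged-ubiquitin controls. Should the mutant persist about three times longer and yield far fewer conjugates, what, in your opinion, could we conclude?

Replacing seven lysines in so small a protein raises the question of whether the mutant simply folds or localizes badly. That is unlikely to explain this result. Arginine preserves the positive charge, and the cysteines needed for Mia40-dependent import remain. More importantly, dithiothreitol prevents oxidative folding and mitochondrial trapping of both versions during the chase, so the comparison is largely between two unfolded proteins. A folding or import defect would also tend to leave more Cox12 exposed to cytosolic quality control, giving more conjugates and faster loss, the opposite of your outcome.

You could therefore conclude that efficient turnover of reduced Cox12 depends substantially on ubiquitin attachment to its lysines. The roughly threefold longer persistence and the loss of conjugates support each other. Denaturing purification shows that the ubiquitin is covalently attached to Cox12-FLAG itself, and MG132 allows conjugates to accumulate for comparison. The remaining slow decay is compatible with attachment at the amino terminus or the FLAG tag's lysines, or with a minor ubiquitin-independent route.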